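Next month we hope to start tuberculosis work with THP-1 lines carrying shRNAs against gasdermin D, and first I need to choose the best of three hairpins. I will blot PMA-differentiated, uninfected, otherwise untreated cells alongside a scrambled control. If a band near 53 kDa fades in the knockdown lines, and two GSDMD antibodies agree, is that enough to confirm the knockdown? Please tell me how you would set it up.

That is enough. Size and antibody agreement fall short for a different measurement, the cleaved fragment in mycobacteria-infected THP-1 cells. There, two bands at 30–32 kDa react with both of two antibodies, and an LPS plus nigericin lane is needed to pick out the pore-forming fragment, which matches only the upper. You are measuring full-length protein near 53 kDa in uninfected cells, so that ambiguity does not touch your result. A standard validation will do.

1. Grow the three hairpin lines and the scrambled line in parallel, and differentiate them with the same PMA schedule. Prepare three independent sets on different days.

2. Lyse the cells on ice with protease inhibitors and determine the protein concentration of each lysate.

3. Load equal amounts from all four lines on one gel. Include half and quarter loads of the scrambled lysate, which will show whether the signal tracks the amount of protein.

4. Run a duplicate gel for the second antibody. After transfer, image total protein on both membranes, then probe each with its own antibody.

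5. Capture unsaturated images, measure the band near 53 kDa, and subtract local background. Divide by the total-protein signal in the same lane.

6. Calculate percent knockdown as 100 × (1 − normalized hairpin signal ÷ normalized scrambled signal). A line that retains one fifth of the control signal, for example, has an 80% knockdown.

7. Average the independent sets for each antibody, and confirm that both antibodies show the loss.

A band of the right size that two antibodies recognize, and that falls when its transcript is targeted, is well identified. Choose the hairpin with the deepest consistent reduction, keep the runner-up as a control for off-target effects, and freeze early stocks of both lines along with the scrambled one.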